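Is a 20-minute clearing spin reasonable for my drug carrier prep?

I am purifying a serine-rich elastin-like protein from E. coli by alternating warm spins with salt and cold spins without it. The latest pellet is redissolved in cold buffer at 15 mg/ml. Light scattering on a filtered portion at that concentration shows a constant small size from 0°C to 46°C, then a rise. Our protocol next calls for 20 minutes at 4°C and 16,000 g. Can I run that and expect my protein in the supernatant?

Elastin-like proteins aggregate over a range of temperatures, and what a cold spin removes depends on where that range begins at the working concentration. When a hydrophobic one is just starting to aggregate at the spin temperature, most of it can remain in the supernatant, but losses grow with time in the centrifuge. In that case you would try a 2-minute spin before considering urea, which at 4 M can prevent the later warm precipitation.

Your particle size stays constant up to 46°C, in the buffer and at the concentration you will actually spin. That leaves a margin of about 40 degrees, far more than any slight warming in a refrigerated rotor. Your protein should be dissolved throughout, so shortening the run would save little and might leave more debris behind.

Go ahead with 20 minutes at 4°C and 16,000 g. Chill the rotor, make sure the material is thoroughly redissolved, and draw off the supernatant without disturbing the pellet. Then continue with your salt addition, warm spin and routine purity gel.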